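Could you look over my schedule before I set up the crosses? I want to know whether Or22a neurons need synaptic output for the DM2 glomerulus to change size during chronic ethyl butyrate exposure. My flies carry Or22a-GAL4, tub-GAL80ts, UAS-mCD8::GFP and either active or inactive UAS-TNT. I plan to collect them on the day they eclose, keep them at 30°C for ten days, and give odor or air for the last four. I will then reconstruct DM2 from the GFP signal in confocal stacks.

I would use older flies and a cooler, shorter shift. Tetanus toxin light chain can damage olfactory axons even when expression begins in adulthood. Young flies are more vulnerable, and warmer induction makes more toxin, so your schedule combines both risks. Injured axons could shrink DM2 or hide its growth. Inactive TNT would not expose the mistake, because it causes neither the silencing nor the injury. Think of the shift as a dose, and give the least that works.

1. Rear both genotypes at 17°C, and leave the adults there for about eight days. Keep this wait even though development is over, because it makes the axons less vulnerable.
2. Move them to 27.5°C for about four days, giving ethyl butyrate or air during that time. Dissect around day 12. Any longer induction needs separate validation.
3. Before the main experiment, pilot this schedule alongside a few other ages, temperatures and durations. Score the GFP-labeled axons blind for beading, fragmentation and loss before measuring any volumes. If you see damage, wait longer, lower the temperature or shorten the shift.
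4. Confirm that output is blocked, for example by imaging odor responses in DM2 projection neurons. Adopt the mildest condition that blocks it.
5. Run the inactive-TNT flies on exactly the same schedule. For the odor effect, divide each volume by the median of air-exposed flies of the same genotype. For silencing alone, compare raw volumes between the air groups, since normalization erases baseline differences.

These settings come from practical experience with one receptor neuron class, and they reduce damage without guaranteeing its absence, so your pilot matters. The schedule cannot test plasticity confined to the first days of adulthood. TNT can also block neuropeptide release, so any effect you find need not be due to acetylcholine alone.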